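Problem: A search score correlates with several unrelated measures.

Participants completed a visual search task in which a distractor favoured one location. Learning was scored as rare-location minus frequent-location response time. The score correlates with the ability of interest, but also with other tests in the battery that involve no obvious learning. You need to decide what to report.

Adjust each correlation for capture, calculated as rare-location minus distractor-absent response time. Easily captured people have more to suppress, so their learning scores inherit the correlates of distractibility. Compute the two scores from separate rare-location trials, regress learning and the outcome on capture, and correlate the residuals.

Then plot odd-trial against even-trial learning scores, flag bivariate outliers by robust distance, and report reliability and correlations with and without them. A handful of people can supply most of the apparent consistency. Attribute to learning only those associations that withstand both checks.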